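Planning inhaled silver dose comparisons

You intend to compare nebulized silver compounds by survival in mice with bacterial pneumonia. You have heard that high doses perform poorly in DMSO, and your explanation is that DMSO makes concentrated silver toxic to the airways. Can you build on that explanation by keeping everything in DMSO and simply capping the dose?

That explanation is too uncertain to support the design. The decline itself is known for SCC1 and SCC22 in 10% DMSO, at 25 to 100 µmol per 5 mL load, in male C57BL/6J mice infected with Pseudomonas aeruginosa PA M57-15. In water, benefit stays level or climbs. Some interaction between DMSO and dose is likely, but airway toxicity is only a possible mechanism, and differing cohorts and inocula could produce part of the gap.

1. Use sterile water for every dose of a soluble compound. Capping the dose could exclude a treatment worth around 70 percentage points of survival. Water is a practical default without being proven better in a direct comparison, and low doses can favor either vehicle.
2. Dissolve the other compounds in DMSO and try diluting with water to the lowest shared percentage that holds their top doses in solution. Test low and high doses so that any decline is visible.
3. Infect a sham group for each vehicle at the same time, so that each has its own baseline. Drug-free vehicle that needs tonicity for nebulization can take 1 mM Na2HPO4 with 0.2 mM KH2PO4.
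4. Subtract matching sham survival from treated survival. This accounts for the vehicle alone, but leaves any interaction with dose in place.
5. Follow up a falling benefit with an airway cell toxicity assay, which addresses your explanation. Then try a DMSO-free form, such as nanoparticles, because the compound may be salvageable.
6. Before sharing a vehicle or ranking across vehicles, test one soluble compound at low and high doses in both, with both shams. Use one cohort and inoculum to remove differences between runs. Calculate DMSO benefit minus water benefit at each dose, and require both confidence intervals to exclude any gap that would alter your decision.

Until that requirement is met, keep soluble compounds in water and rank only within each vehicle.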